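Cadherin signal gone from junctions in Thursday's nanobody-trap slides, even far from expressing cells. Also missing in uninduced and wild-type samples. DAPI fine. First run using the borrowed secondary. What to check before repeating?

My best bet is the borrowed secondary. The signal is missing in wild type too, so the trap isn't responsible, and good DAPI says little about the antibody steps.

- The secondary may not match my primary. I'll check the host species and isotype first, since several common cadherin monoclonals are rat and easily mistaken for mouse.
- Its fluorophore may not suit my usual settings. I'll read the label and reimage Thursday's slides with the right laser and filter.
- It may be degraded or too dilute. I'll ask whether it was prediluted and has worked recently.
- Less likely, the primary or fixation failed, which would call for a fresh aliquot and fresh fixative.

If the label and settings look right, I'll split one batch of wild-type samples after the cadherin primary and compare the borrowed secondary with a trusted one, both at about 1:500, alongside a no-primary control. If only the trusted one works, I'll replace the borrowed tube. If neither works, I'll move on to the primary and fixation.

Thursday's samples may still be usable, because the primary is probably still bound. I'll keep them dark at 4 °C, soak the coverslip off a wild-type slide in PBS and restain with the correct secondary. The full repeat can wait until wild-type junctions are back.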